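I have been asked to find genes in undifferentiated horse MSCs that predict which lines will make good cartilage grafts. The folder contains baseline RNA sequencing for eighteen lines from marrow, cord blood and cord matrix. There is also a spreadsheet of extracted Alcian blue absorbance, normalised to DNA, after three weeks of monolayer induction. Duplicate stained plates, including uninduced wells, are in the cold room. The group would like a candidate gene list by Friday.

My gene list will predict whatever that absorbance measures, so I need to understand it first. A line can score high with all its dye inside the cells and then build hardly any cartilage. Normalising to DNA leaves that dye in the numerator. I could end up finding markers of blue cells.

I will therefore start with the duplicate plates, checking that they were stained at pH 1. With identities hidden, I will compare brightfield and phase contrast at 10× and 20×. Colour that stops at cell borders gets no credit, while colour spreading outside them does. Clumps remain undecided unless I see matrix around them.

My outcome will be the proportion of induced fields showing matrix, less the uninduced proportion. I will use the spreadsheet only if every line's stain proves overwhelmingly extracellular.

This outcome is unvalidated and may largely track tissue, so I will examine each source separately too. The genes stay provisional until 28-day 3D cultures show safranin O staining and type II collagen protein in the predicted lines.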